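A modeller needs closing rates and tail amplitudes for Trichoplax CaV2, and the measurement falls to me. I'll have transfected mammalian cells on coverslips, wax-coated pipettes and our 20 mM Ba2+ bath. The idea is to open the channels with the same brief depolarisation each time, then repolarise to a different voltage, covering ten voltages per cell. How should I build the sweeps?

This design treats an identical stimulus as delivering an identical starting point ten times over. If the response to that stimulus slips with repetition, the slippage gets attributed to whatever I vary afterwards.

For me, the starting point is the current evoked by the opening pulse, and the variable is the return voltage. Tails collected late would be too small, and the modeller might build in rectification that isn't there. I can't say whether the closing rates would change too.

And this channel's Ba2+ current does slip. It drops with successive depolarisations even when they're separated by 60 s at -100 mV, which is why ordinary current-voltage curves go wrong. The mechanism hasn't been identified, but a short prepulse to -200 mV prevents the drop.

Each sweep will therefore have a baseline at -100 mV, 50 ms at -200 mV, an immediate jump to the opening pulse, and then the tail voltage. I'll start with 30 s at -100 mV between sweeps and watch for growing leak. Since I'm adapting the fix to a tail protocol, I'll also overlay the currents from all ten opening pulses. They should superimpose before I pass on any numbers.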